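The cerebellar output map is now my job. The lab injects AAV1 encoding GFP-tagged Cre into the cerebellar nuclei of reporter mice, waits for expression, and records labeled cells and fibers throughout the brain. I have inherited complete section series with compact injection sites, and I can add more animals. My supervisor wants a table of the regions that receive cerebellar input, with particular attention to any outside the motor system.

Every row will assume that the label started in the cerebellum, and a compact site cannot guarantee that. Fluid favors white matter, and the parabrachial nucleus wraps around the superior cerebellar peduncle. If its neurons pick up virus, even a little Cre will label their targets convincingly. That could happen in every mouse, so agreement between brains won't protect me.

My main task is therefore to follow the peduncle forward and search the entire ipsilateral parabrachial nucleus, including the external lateral part. I'll also look at the adjacent cerebellar, vestibular and cochlear nuclei.

Some parabrachial cells will be labeled through real cerebellar synapses, and those should have weak nuclear GFP. I'll photograph them, the core and the ventrolateral thalamus without changing settings. Brightness approaching the core points to direct infection.

Next I'll look downstream for reuniens cells, dense fibers in the ipsilateral central and basomedial amygdala, and possibly suprachiasmatic cells. Substantial parabrachial infection or robust labeling of these pathways disqualifies a brain. I'll log trace infection in the others and see whether each surprise target rises and falls with it.

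Then I'll check every row against conventional tracing. Lateral nucleus cases should be dominated by the contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Regions with parabrachial input but no established input from the injected nucleus get marked unresolved, pending something independent such as retrograde tracing. Stray cortical or striatal somata might reflect two synaptic crossings, and area postrema label might come from virus in the blood.

For new animals, I'll use small volumes placed dorsally, away from the peduncle, and accept missing some real targets.

The route is inferred from limited evidence, and there is no validated safe volume or cutoff, so I'll state my own criteria. An unresolved row may still turn out to be real.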